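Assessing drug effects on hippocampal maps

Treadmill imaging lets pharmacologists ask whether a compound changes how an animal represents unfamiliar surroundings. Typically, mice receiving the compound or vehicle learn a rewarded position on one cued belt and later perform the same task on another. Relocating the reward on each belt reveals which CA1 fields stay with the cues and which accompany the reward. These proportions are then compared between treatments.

Test every treatment group three times: on the first belt before the second is introduced, on the second when new, and on the second after equivalent training. Without the last test, novelty is inseparable from environment order. Second environments can produce predominantly goal-referenced maps that outlast their novelty, so a drug might be altering a history effect. Only a bias that recedes with training supports novelty. Confirm the pattern in your vehicle animals, since the tactile-belt evidence is preliminary and laboratories disagree for reasons still unclear. Virtual environments may show little added goal referencing.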